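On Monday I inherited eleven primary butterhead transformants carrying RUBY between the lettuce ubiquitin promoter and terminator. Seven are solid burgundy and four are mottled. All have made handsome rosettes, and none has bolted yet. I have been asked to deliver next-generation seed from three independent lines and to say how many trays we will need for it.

I am tempted to keep the best three burgundy plants and let them self, but their color predicts seed set better than their health does. Solid red plants with this construct tend to give 0–50 selfed seeds, where I would normally expect a thousand. The fault seems to be on the male side, and seeing yellow pollen won't rule it out. Pigment cost might explain it, though that is unproven.

So my urgent job is arranging pollen. I'll find wild-type plants of similar age and sow more weekly. As soon as the first burgundy head opens, I'll wipe wild-type pollen over its stigmas and tag it, then repeat each morning. Tagged heads should be ripe in about a fortnight, and the rest can self.

Three lines means starting with at least six, so all seven stay. The mottled four stay too, because such plants usually seed and can have solid red offspring.

I'll promise only tens of seedlings per line and request trays after counting filled seed. If we later need bulk seed, I'll propose rebuilding with the weaker Arabidopsis ubiquitin 10 promoter and pea RBCS terminator.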